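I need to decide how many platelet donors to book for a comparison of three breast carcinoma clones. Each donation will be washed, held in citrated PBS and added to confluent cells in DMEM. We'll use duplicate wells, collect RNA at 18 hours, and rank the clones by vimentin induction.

Sample size depends on effect size, and this effect relies on a trigger-sensitive material staying unspent after leaving storage. If the assay fluid trips it early, every repeat shares the loss, and averaging won't recover it.

For my platelets, DMEM's 1.8 mM calcium probably allows activation before they reach the clones. I could book extra donors to resolve needlessly small responses, and still misclassify a clone as weak.

Since that calcium can dampen induction, the first donation goes to an EGTA titration on all three clones: 0, 1, 1.5, 2, 2.5 and 3.5 mM, added just before platelets. Around 2 mM can help, while over 3 mM can all but erase the response, though only one line supports those numbers. I'll choose a common dose that maximizes induction without disturbing baseline, attachment or a TGF-β control, then estimate donor variation at that dose and book accordingly.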